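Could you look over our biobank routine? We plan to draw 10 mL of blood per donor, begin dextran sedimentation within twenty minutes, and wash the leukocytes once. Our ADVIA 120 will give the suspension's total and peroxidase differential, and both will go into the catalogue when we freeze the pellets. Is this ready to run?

Most people would ask about blood ageing before processing, but your twenty-minute start settles that. My concern is that you sort cells by a marker after disturbing them. Disturbed cells can lose the feature that identifies them, so a method that works at rest undercounts them. In injured zebrafish retina, many apparent macrophages lack a reporter that works well in healthy tissue, possibly because activation turns it down or newcomers are slow to express it.

Your disturbance is the isolation. However gentle, it makes neutrophils release myeloperoxidase, and some then fall in the monocyte gate. Your catalogue would list too few neutrophils and too many monocytes.

Change the counting before you start. Run whole blood before adding anything, and file that as the donor's differential. After isolation, use the analyser's unaffected nuclear (baso) channel for the total, and divide the cells wanted by that concentration to get the aliquot volume. For the pellet's composition, use a stained cytospin or flow cytometry with lineage markers, and record which method supplied it.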